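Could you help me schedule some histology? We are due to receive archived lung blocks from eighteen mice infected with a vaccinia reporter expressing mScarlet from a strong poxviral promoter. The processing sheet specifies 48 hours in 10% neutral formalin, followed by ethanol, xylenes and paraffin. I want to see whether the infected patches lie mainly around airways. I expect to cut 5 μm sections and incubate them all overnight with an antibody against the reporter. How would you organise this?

Look at the mScarlet's own fluorescence before you commit the set to antibody. In lung prepared this way, the strongly expressed protein can remain directly visible. Staining makes it brighter but shows a similar overall distribution, and distribution is all you are asking about, so most of that overnight work may be unnecessary.

Cut sections in adjacent pairs and put one of each pair aside. Include reporter-negative lung, preferably just as inflamed, since damaged tissue can glow by itself.

Set the slides on a hot plate at about 60°C and lift them off as soon as the wax melts. For leftover wax, try xylene twice for 3 minutes, confirming on a spare that the red signal persists. Give them about 3 minutes each in 95% ethanol, 75% ethanol and distilled water, then coverslip with aqueous antifade containing DAPI. They need no blocking or antibody, and you should omit heat-based retrieval because it may quench the protein.

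Locate the airways by DAPI under widefield illumination. Set the red exposure so that the brightest cells almost saturate, and photograph the negative lung identically. Believe signal that follows cell outlines and is clearly stronger than the same structures in the control. Objects that shine in green as well are probably autofluorescent.

Labs get differing results, and some lose most or all of even a strong reporter. So begin with one block known to be positive, and immunostain the partner section. If the unstained image beats the control and matches that stain, carry on with the other seventeen. If it misses many cells, use your antibody plan. If both are empty, recheck expression and the antibody.

Schedule that comparison first and direct imaging next. Use the reserved partners wherever signal is faint, absent or ambiguous, and stain before you call any lung negative.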